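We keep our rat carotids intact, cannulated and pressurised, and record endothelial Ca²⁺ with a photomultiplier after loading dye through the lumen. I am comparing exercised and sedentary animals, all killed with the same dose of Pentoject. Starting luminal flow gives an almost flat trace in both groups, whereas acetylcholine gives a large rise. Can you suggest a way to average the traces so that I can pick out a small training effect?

Your trace sums light from many cells, each of which seems to respond to flow by way of acetylcholine released from the endothelium itself. Supplying acetylcholine bypasses that release, so a large rise can coexist with a disabled flow pathway. Pentoject can produce exactly this state, and the exposure precedes cannulation and outlasts washing. Averaging cannot recover a response suppressed in both groups.

First collect the outflow to confirm perfusion. Then prepare arteries from a few rats killed with rising CO₂ at your approved rate, confirming death by femoral exsanguination. Perfuse fresh saline containing 5 mM glucose and 2 mM pyruvate at 2–2.5 dyn/cm². For a tube, shear is 4ηQ/(πr³), with viscosity in poise, flow in cm³/s and inner radius in cm. Test flow first and 100 nM acetylcholine afterwards.

The evidence is narrow, so run Pentoject arteries alongside. If CO₂ brings the signal back, repeat the exercise comparison using it. Any substitute barbiturate, even the apparently harmless Euthatal, needs that same flow check, with its brand and batch recorded.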